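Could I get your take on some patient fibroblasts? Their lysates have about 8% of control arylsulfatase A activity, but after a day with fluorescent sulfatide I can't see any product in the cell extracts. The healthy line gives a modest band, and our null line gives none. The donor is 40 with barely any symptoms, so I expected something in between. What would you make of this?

My best bet is that the product is there but mostly in the medium, leaving too little in the cells to detect. If healthy cells give only a modest band, a fraction of that could easily look like the null.

Check the spent medium first, because the fluorescent breakdown products largely leave the cells. Extract medium and cells separately for all three lines, alongside medium incubated without cells. Also run the healthy extract at a half, a quarter and a tenth of its usual load. If the quarter disappears, your blank patient lane could be hiding substantial activity.

For the next attempt, load for 24 hours, wash, and chase for one and three days, keeping the medium. Spot more extract, and count galactosylceramide, ceramide and other downstream bands as a fraction of total fluorescence in cells plus medium. If uptake is low, a cationic transfection reagent can help carry the anionic sulfatide in. Per 35 mm dish, mix 5 nmol of NBD-sulfatide in 1.5 µL methanol with 1.5 µL FuGENE HD and load for six hours. The gain in fibroblasts is uncertain, so run your usual carrier alongside. If the signal stays too faint, use a deuterated sulfatide with LC-MS.

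Should the patient still look null once the control is strong, the lysate result may overstate function. Arylsulfatase B contributes to the usual colorimetric assay, so see what your null reads, and repeat at 0°C, which favors arylsulfatase A.

I'd also get ARSA genotyping and urinary sulfatides. An activity of 8% fits either late-onset metachromatic leukodystrophy or pseudodeficiency, and clearly raised sulfatides would favor disease and warrant clinical follow-up. The missing band alone says little about this donor's outlook.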